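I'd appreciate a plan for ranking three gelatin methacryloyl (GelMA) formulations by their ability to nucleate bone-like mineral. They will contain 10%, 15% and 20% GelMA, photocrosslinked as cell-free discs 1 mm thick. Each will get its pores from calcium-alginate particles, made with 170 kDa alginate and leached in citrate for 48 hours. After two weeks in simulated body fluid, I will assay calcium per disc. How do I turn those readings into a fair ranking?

First establish that the pore template has gone, because alginate binds calcium and could distort the ranking. Small 10% GelMA discs retain 170 kDa alginate after 48 hours in citrate, even though free gels dissolve within 20 minutes. Other labs' outcomes are mixed, so measure yours.

1. For each formulation, cast full-size discs with fluorescein-labeled particles and matching alginate-free blanks. Verify that the labeled discs begin clearly brighter.
2. Leach for 48 hours at 37 °C in 55 mM citrate in phosphate-buffered saline, rinse, and compare centers at the same imaging settings.
3. If all match their blanks, keep your alginate. Otherwise, stir a covered 20 mg/mL aqueous solution at 80 °C for three days, dialyze against water with a 3.5 kDa cutoff, freeze-dry and retest.
4. Make all three formulations with one alginate that passes throughout, then rank them by calcium gained over leached discs never placed in the body fluid.

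"Can I count on the heated alginate coming out of all three?"

No. At about 16 kDa it clears small 10% discs in 48 hours by fluorescence, but that isn't established for denser gels. Use it if all three pass. If one fails, try thinner discs or longer leaching for the whole set, and choose another template if residue still persists.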